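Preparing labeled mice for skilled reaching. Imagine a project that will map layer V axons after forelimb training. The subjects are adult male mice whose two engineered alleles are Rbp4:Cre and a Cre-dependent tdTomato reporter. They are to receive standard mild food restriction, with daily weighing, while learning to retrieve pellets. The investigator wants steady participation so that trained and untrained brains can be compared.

Feeding should suit the whole genotype. Rbp4:Cre also recombines in liver, and when it activates MEK1, mice have enlarged livers and, by anecdote, can die under mild restriction for unknown reasons. That combination calls for a precautionary fast of only 2-4 hours before each session.

Here, Cre switches on only a fluorescent reporter, so recombination outside the brain simply labels cells. There is no activated MEK1 and no reason to alter the diet. Use standard mild restriction in trained and untrained groups, with the usual weight limits and welfare checks.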